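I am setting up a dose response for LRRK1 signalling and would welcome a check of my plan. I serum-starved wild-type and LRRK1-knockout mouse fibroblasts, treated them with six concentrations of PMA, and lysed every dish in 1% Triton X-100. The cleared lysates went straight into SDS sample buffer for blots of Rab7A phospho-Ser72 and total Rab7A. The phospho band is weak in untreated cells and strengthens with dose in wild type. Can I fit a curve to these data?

Yes, you can analyse these samples as they are. Triton causes trouble when LRRK1 is immunoprecipitated and then has to phosphorylate substrate in a tube. In that setting, it yields plenty of protein with little activity, and 0.3% CHAPS is the better choice. Your lysates went directly into sample buffer. The phosphate you are measuring was attached in living cells, before the kinase met any detergent.

Stay with Triton for the remaining replicates. Moving to CHAPS or digitonin would cost you roughly half of the extracted Rab7A, both total and phosphorylated, and make your weak basal band harder to measure.

Keep lysates cold and include phosphatase inhibitors as usual. Quantify both bands within the detector's linear range, subtract local background, and divide phospho-Rab7A by total Rab7A for each lane. Plot that ratio against log PMA concentration, and fit a sigmoidal curve if your doses cover both plateaus. Use the knockout series to judge how much of the response depends on LRRK1, and estimate uncertainty from independent cultures.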